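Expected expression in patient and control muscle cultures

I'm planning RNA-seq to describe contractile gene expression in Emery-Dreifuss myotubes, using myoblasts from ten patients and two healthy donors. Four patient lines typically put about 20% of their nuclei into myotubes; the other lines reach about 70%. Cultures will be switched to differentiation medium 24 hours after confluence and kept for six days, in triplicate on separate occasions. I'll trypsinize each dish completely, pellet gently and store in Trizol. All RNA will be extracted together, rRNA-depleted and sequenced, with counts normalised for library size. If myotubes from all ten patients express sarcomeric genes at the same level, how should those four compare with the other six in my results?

Those four will appear to express sarcomeric genes at a much lower level, roughly 30% of that in the other six, even though their myotubes are equivalent. That is about a 3.5-fold reduction, or a log2 fold change near −1.8.

The reason is that trypsinizing the whole dish collects unfused cells along with myotubes. Could that mixture vary enough to matter? Here it does, because myotubes contribute about 20% of the nuclei in four lines and 70% in the rest. If RNA yield per nucleus is similar and unfused cells make little sarcomeric RNA, the signal scales as 20/70. The gap would be somewhat smaller if some unfused cells have differentiated, or if myotubes yield more RNA per nucleus.

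Library-size normalisation corrects for sequencing depth and leaves this dilution intact. Your triplicates will reproduce it, so the four will probably form a convincing cluster, with low MYH3, ACTA1 and TTN and relatively high transcripts from unfused cells. That could easily be mistaken for a patient subgroup with defective contractile gene expression.

To compare the myotubes themselves, enrich them from every line, including the controls, by brief selective trypsinization or size separation, and check that purity is comparable before adding Trizol. Single-nucleus RNA-seq is an alternative. Record the fusion index in parallel dishes and report it separately, since poor fusion may itself be a real feature of those patients' cells.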